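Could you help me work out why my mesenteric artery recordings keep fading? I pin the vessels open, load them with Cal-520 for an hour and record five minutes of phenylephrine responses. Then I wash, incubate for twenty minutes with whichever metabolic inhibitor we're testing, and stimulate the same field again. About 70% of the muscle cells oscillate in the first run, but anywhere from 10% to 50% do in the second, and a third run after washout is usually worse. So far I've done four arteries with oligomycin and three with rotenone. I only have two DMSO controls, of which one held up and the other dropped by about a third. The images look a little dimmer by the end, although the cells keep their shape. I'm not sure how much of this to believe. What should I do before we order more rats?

I wouldn't believe the inhibitor effect yet, because your controls can't separate it from rundown. Oligomycin and rotenone barely wash out, so drop the third run.

There are three likely causes of fading, in this order:

- Light exposure can bleach dye and stop oscillations without changing cell shape. Halve the intensity, bin 2 × 2, record for two minutes at about 5 Hz and shutter between runs.
- Repeated phenylephrine can desensitise responses or leave stores depleted. Use a submaximal dose, usually 0.3 to 1 µM, and wash thoroughly in calcium-containing saline at steady temperature and pH.
- Dye leaks out, especially at 37°C. If unilluminated areas also dim, try 1 mM probenecid, checking that it doesn't blunt responses.

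Cut several segments from your next rat and run DMSO only, comparing your current settings with reduced light. During the second stimulation, also image a fresh field. If only the original field fails, blame the light. If both fail, try an equally aged, unstimulated segment: a good response implicates repeated stimulation. Finish with 60 mM KCl, since a weak signal suggests dye loss or deteriorating tissue.

Resume once controls consistently retain about 85% of their responders. Failing that, stimulate each segment once, after vehicle or inhibitor. Either way, run every treatment within each rat and count rats as your n.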